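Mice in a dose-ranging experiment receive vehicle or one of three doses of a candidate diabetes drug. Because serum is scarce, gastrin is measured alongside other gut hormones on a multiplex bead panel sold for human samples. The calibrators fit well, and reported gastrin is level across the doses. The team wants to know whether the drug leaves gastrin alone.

Take a simple model in which the reading is y = b + rg. Here g is true mouse gastrin, r is its response relative to the human calibrator, and b is serum background. A true F-fold rise then appears as

(b + rFg)/(b + rg) = 1 + w(F − 1), where w = rg/(b + rg).

A flat result thus means either that F is near one or that w is near zero. Calibrators contain no mouse gastrin, a human spike can be recovered whatever r is, and dilution can shrink both terms together. These checks cannot settle the matter. Learning w requires samples whose F is roughly known, which gives the procedure.

1. Alongside spikes and dilutions, run several mice with established hypergastrinaemia and matched normals, fasted and handled alike.
2. Calculate exp(mean ln high − mean ln normal), with a log-scale Welch interval, and require roughly the expected separation.
3. Dilute high serum into the normal range to check that modest differences register.
4. If separation is absent or strongly compressed, call the run uninformative and use a mouse-validated radioimmunoassay. Otherwise, compare the doses.

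The model shows one possible failure. Direct evidence is limited to one ELISA, so let the controls judge this panel.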